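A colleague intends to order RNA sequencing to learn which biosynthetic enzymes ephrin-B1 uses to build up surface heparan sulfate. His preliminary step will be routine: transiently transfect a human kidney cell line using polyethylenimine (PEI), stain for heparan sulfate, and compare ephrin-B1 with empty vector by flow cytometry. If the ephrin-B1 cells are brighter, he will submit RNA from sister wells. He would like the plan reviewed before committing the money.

Most people would first tighten the controls, using one PEI mix for all wells and adding ephrin-B2 and ephrin-B3. That would make the result more persuasive without making it safer. PEI lowers surface heparan sulfate staining in cultured human cells. In transiently transfected HEK293T cells, ephrin-B1 stands above this reduced baseline while its two relatives do not. A protein that merely opposes PEI would pass all those controls, leaving him searching for the enzymes behind a surplus that does not exist.

The loss probably comes from PEI driving proteoglycans into the cell, although leftover polymer could instead be covering the chains. Neither explanation requires a change in biosynthesis, and replacing the reagent deals with both.

The essential revision is therefore to deliver ephrin-B1 and empty vector with Lipofectamine, keeping a third culture untreated. He should suspend each sample in PBS with 1% BSA, incubate with the anti-heparan sulfate antibody 10E4 at 10 μg/mL for 30 minutes at 4 °C, wash, and stain with FITC anti-mouse IgM. Secondary-only tubes will give the background. He should measure ephrin-B1 expression in separate samples, acquire at least 20,000 viable cells per stained sample, and compare ephrin-B1 with both vector and untreated cells.

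Ephrin-B1 is expressed about equally with the two reagents, so he gives up little by switching. Bench observation is that Lipofectamine leaves staining where untreated cells have it and that ephrin-B1 then adds nothing. He should therefore expect three overlapping histograms.

My recommendation is to hold the sequencing order and release it only for an increase obtained without PEI. With the expected overlap and good expression, he should cancel the search for upregulated enzymes.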